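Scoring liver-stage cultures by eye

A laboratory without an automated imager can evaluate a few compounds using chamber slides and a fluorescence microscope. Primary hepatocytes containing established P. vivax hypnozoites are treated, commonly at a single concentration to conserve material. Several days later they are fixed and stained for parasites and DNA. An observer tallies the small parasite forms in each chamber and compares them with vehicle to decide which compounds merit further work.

Keep two tallies, one of hypnozoites and one of hepatocyte nuclei in a fixed set of fields. The observer, like a camera, records damaged parasites until they have been removed. Removal appears to rely on functioning hepatocytes, so a concentration that harms the monolayer can leave more parasites than a gentler one. A selective compound may then look just like vehicle.

Score inhibition as 100 × (vehicle − test)/(vehicle − positive control), using 200 nM nigericin as the control. Pursue healthy chambers above about 75%. Where nuclei are down by roughly a fifth or more, write "unresolved" regardless of the parasite tally, and repeat at one tenth and one hundredth of the dose. Reserve slides for these repeats from the outset, although most will reveal no selectivity.

Confirm promising compounds with a duplicate dilution series, accepting only inhibition that recurs over an intact monolayer. Evidence for the rebound comes from a single platform and its usual size is unknown, so plot both tallies against dose to see whether parasites return as nuclei disappear.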